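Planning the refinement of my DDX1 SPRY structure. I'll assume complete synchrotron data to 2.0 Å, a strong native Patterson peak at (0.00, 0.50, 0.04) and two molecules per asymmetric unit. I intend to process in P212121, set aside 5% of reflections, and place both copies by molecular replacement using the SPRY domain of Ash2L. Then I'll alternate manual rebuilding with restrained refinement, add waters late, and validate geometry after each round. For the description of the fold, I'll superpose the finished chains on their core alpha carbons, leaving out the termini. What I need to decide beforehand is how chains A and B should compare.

Your Patterson peak already says a good deal about the two chains. A strong off-origin peak means that they have nearly the same orientation and are related by a translation, here half of b plus a small shift along c. They share a sequence and should have broadly similar surroundings, so there is little to drive their cores apart.

The first risk is that this translation misleads you about symmetry. An exact (0, 0.5, 0) would imply a halved cell, but 0.04 of c is roughly 2 to 5 Å for plausible cell lengths, which is readily distinguished at 2.0 Å. The half translation does weaken odd 0k0 reflections whether or not b is a screw axis, so those absences alone cannot establish P212121. Let molecular replacement test the alternative orthorhombic groups with translational NCS correction enabled. A wrong group or pseudo-origin solution would normally show itself through stalled free R and persistently poor density, so it is unlikely to survive into a finished model. The alternating strong and weak reflections can raise R factors somewhat even in the correct solution.

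The second risk is that a shared search model and NCS restraints make the chains look artificially alike. At this resolution, the data should overcome local restraints wherever there is a substantial difference, and rebuilding will remove most of the Ash2L bias. Only differences of a few tenths of an ångström would remain hard to interpret.

Expect A and B to be essentially identical in fold, with a core alpha-carbon RMSD of roughly 0.2 to 0.5 Å. Differences should be confined to termini, flexible loops and surface side chains, particularly at crystal contacts. Keep both chains in refinement, describe the fold from the better-ordered one, and report the RMSD with the residue range and any NCS restraints used.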